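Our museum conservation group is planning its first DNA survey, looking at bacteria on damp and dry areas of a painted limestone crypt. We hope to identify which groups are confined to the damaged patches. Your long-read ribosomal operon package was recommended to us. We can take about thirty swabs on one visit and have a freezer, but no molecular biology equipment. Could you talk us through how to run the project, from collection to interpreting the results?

I'd collect the swabs yourselves and send them to a laboratory experienced with low-biomass samples for extraction, sequencing and analysis. Operon sequencing can often distinguish species, but needs long, intact DNA, which painted stone may yield sparingly.

1. Book the laboratory first. Agree on swabs, shipping and short-read 16S sequencing of the same extracts, both as a cross-check and as a fallback, since it tolerates scarce or damaged DNA better.
2. Allocate your thirty swabs to twelve damaged patches, twelve nearby sound areas, three field blanks and three spare samples for a trial. Match pairs for pigment, height and light. Include damp but sound areas if possible, to help separate moisture from damage.
3. Have a conservator approve each spot, avoiding flaking paint. Wear a mask and fresh gloves, and gently roll a DNA-free flocked swab over a consistent area, about 5 by 5 cm, for thirty seconds. Moisten it with DNA-free water only where the paint tolerates it. For blanks, open and moisten swabs without touching the wall.
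4. Photograph each spot and record moisture, salts and past treatments, particularly biocides.
5. Keep the labelled tubes on ice packs, freeze them that day at −20 °C or colder, and ship on dry ice within a few weeks.
6. Have the laboratory test the spares first, including a dry-area one. If they amplify poorly, use short reads throughout. Request extraction blanks, a mock community of known bacteria and roughly 20,000 reads per sample, plus the raw data and an abundance table.
7. Compare with the blanks first, then look for groups that recur in damaged patches but rarely in their partners. Describe these as "detected only in damaged areas", since sparse dry swabs can miss organisms. Operon sequencing can also miss an abundant group in one sample while finding it in another, so a zero doesn't even establish rarity. Not every workflow has this problem, so check the sound areas' short-read results before calling a group confined to the damage. Targeted qPCR can test the important absences.

DNA alone won't show that bacteria are alive or causing the damage, so combine it with microscopy and salt analysis before choosing treatment. If you see mould, request fungal ITS sequencing on the same extracts.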